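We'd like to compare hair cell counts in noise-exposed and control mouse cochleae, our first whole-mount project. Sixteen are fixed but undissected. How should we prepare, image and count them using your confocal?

Practice on spare cochleae first, as the base tears easily. Decalcify in 120 mM EDTA for two to three days, dissect into apical, middle and basal pieces, and remove the lateral wall and tectorial membrane.

Block in 5% serum with 0.3% Triton, incubate overnight in anti-myosin VIIa (about 1:200), then add secondary antibody, phalloidin and DAPI. Mount hair cells upward.

I don't have a confocal, but your imaging core's standard instrument will do. Map each cochlea at 10x using the Eaton-Peabody Measure Line plugin for ImageJ, then take 40x stacks in 1 µm steps at 8, 16, 32 and 48 kHz.

Count inner and outer hair cells separately over 200 µm, blinded, comparing by animal. Phalloidin scars distinguish true loss from dissection damage.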